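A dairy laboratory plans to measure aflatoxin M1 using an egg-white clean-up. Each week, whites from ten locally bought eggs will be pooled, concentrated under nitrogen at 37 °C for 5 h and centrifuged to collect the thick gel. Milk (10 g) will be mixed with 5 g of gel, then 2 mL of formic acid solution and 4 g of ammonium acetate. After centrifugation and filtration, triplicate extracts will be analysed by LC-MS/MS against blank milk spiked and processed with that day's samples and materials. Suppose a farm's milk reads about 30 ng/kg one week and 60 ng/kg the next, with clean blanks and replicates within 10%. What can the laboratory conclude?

Egg-white gel acts as a clean-up aid. With acid and salt, its proteins aggregate together with the milk proteins and trap fat, leaving a clearer liquid for analysis. Some aflatoxin M1 may be lost with the solids, and substances remaining in the liquid may alter its ionisation. The calibration therefore needs to account for both recovery and matrix effects.

Because the eggs change each week, it is reasonable to ask whether a different gel could produce the apparent rise. To do so, it would have to change the response of the samples about twofold relative to the standards. Here the standards are spiked into milk before processing and treated with the same gel and reagents on the same day. A batch that halved recovery would halve it for both, and the calculated concentration would be unchanged. The clean blanks also rule out appreciable toxin or interference coming from the eggs. Replicate scatter of 10% or less is far smaller than the observed difference.

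The laboratory can conclude that aflatoxin M1 in the sampled milk roughly doubled, from about 30 to about 60 ng/kg. The second value is above the EU limit of 50 ng/kg, although a formal compliance decision must allow for measurement uncertainty, and both are well below the US action level of 500 ng/kg. The farm should be told promptly and its feed checked for aflatoxin B1, the source of M1 in milk.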